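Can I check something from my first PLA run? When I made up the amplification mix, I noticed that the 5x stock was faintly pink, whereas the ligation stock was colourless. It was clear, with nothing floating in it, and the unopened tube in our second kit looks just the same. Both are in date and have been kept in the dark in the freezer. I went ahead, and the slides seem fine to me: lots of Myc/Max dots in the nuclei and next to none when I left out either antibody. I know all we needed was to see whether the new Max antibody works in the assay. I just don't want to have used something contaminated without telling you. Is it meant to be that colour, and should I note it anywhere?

Yes, that colour is normal. The amplification stock contains the fluorescently labelled detection oligonucleotides, and the dye gives it a faint tint, pink in the case of the red and orange kits. The ligation stock has no dye, so it is colourless. A clear solution that matches an unopened tube gives no reason to suspect contamination, and you were right to go ahead.

Your slides also answer the question. Plenty of nuclear Myc/Max dots, with next to none when either antibody is left out, is just what we'd hope to see if the new Max antibody works in the assay.

There's nothing to report or repeat. Put the kit lot and the antibody lot and dilution in your notebook as usual, and add "amplification stock faintly pink, normal" if you like. Keep storing it frozen and in the dark.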